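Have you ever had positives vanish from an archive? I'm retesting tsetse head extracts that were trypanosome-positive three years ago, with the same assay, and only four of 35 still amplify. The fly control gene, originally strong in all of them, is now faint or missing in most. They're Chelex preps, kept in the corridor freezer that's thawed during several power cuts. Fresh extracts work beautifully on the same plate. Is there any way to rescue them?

Some may be recoverable, but probably not all. Fading fly controls point to degradation, a known weakness of Chelex preps after repeated thawing.

- First, spin down the beads, which inhibit PCR. Test a few supernatants neat, at 1:10 and spiked with fresh positive DNA. If dilution helps or the spike fails, add BSA or column-clean them.
- If the spike amplifies normally, assume degradation and try a multicopy target under about 150 bp, in triplicate. Concentrating the extract may help.
- Re-extract any remaining tissue, bearing in mind that bodies won't necessarily match heads.

Keep the original results if their controls were sound, and score negatives with failed fly controls as uninterpretable. Store future extracts off the beads, buffered with TE and aliquoted in a freezer with backup power.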